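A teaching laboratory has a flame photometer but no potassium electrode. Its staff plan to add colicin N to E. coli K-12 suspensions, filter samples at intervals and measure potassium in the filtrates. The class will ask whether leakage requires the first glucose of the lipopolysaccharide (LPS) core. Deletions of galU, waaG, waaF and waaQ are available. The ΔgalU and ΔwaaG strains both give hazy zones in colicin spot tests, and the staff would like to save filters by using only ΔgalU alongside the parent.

**Question 1. What stands out about the chosen strain?**

GalU makes the precursor UDP-glucose, whereas WaaG attaches the glucose. A supply block can be leaky, and a cell carries roughly a million LPS molecules, so a small remainder could serve a low colicin dose. Despite their similar spots, expect ΔgalU to leak nearly like the parent and ΔwaaG to retain its potassium. The class could wrongly conclude that glucose is irrelevant.

**Question 2. How should the experiment be run?**

1. Classify the genes. Both waaF and waaG encode backbone transferases, waaQ encodes a branch modifier, and galU encodes a supplier.
2. Choose ΔwaaF as the safest negative control and ΔwaaG to test the glucose. Regard the others as possible responders.
3. Pilot every strain on the photometer at the class dose and duration. Moles of colicin equal molecules per cell times cell number divided by Avogadro's number. For 100 molecules per cell and ten billion cells, add 1.66 pmol.
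4. Suspend those washed, mid-log cells in 12 ml at 37°C. Avoid high salt, since 300 mM NaCl prevents binding to LPS in vitro.
5. Allow about five minutes for potassium uptake, and add colicin a minute after the baseline steadies. Filter samples as frequently as practical for seven minutes, including untreated suspensions.
6. Subtract the time-zero value and untreated drift, then divide each mutant's initial slope by the parent's. Use at least three independent runs, and call a strain unresponsive only if it matches its untreated control.

**Question 3. What may the class conclude if only one of the two hazy strains leaks?**

Leakage from ΔgalU but not ΔwaaG supports a glucose requirement. Residual receptor remains a plausible explanation until the LPS is examined, for example on a gel. The conclusion covers this colicin, dose and duration. It does not predict growth, since treated ΔwaaG cultures can stall for hours.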